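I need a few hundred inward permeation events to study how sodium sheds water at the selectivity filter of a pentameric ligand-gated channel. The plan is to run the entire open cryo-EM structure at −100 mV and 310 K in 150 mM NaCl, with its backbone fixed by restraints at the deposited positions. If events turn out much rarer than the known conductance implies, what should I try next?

You would be waiting for arrivals at one site while holding everything on the way to it immobile. In that arrangement, a low count can reflect a restriction anywhere upstream, and running longer cannot remove a restriction that isn't allowed to move.

Upstream of your filter lie the gaps between extracellular subunits, which can be sodium's main way in. Cryo-EM coordinates can combine an open pore with gaps that are too tight, costing severalfold in inward current while outward current looks normal. You could spend your allocation collecting very few events, or wrongly blame dehydration at the filter for the slow passage.

Reverse the voltage to look for unexpected outward rectification. If it appears, and vanishes with the transmembrane domain alone, the removed domains are implicated. Then give the whole protein time to loosen: about four 1 µs runs with no voltage or backbone restraints, and agonist tethers of around 0.25 kcal/mol/Å². Discard the period when the fenestration radii are still changing, which may be more than half of each run. Select at least two typical later snapshots with water-filled pores, restrain each backbone to its snapshot at 5 kcal/mol/Å², and collect your events from those.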